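Dear student,

A microbiologist who sees one plasmid band, both before and after a treatment that opens DNA circles, naturally counts one plasmid. Yet there may be two. A large circle stays in the well until opened, and can then settle exactly where a linear plasmid of similar length already runs.

People selecting self-cleaving DNA have a related difficulty. They harvest whatever runs at the shorter product's position, but salt lets some uncut strands fold and travel there too, so inactive sequences can take over. In both cases, a position shared by different molecules is taken as proof of one. That brings me to your plan.

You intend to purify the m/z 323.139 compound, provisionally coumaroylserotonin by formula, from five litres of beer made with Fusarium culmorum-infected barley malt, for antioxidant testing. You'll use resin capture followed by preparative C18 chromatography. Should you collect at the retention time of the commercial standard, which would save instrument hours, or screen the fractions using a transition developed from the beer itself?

Your formula is the equivalent of their gel position, because isomers share it. As in the DNA selection, you would also be harvesting on the strength of that assumption. You could pour away the compound you want and test something else under its name. Heating can undo a DNA fold, but your difference would be covalent, so you must detect it directly.

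Please screen the fractions. In this kind of beer, the compound differs from coumaroylserotonin in retention and gives cinnamoyl at 131.05 instead of coumaroyl at 147.04. Its extra oxygen is on the amine half. Confirm this on a small extract, spiking one aliquot with standard, then pool by 323.1 → 131.05, with 103.05 as a trial qualifier. Label the material a putative oxygenated cinnamoyl-serotonin derivative, and save some for NMR, since the amine's structure remains unconfirmed.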